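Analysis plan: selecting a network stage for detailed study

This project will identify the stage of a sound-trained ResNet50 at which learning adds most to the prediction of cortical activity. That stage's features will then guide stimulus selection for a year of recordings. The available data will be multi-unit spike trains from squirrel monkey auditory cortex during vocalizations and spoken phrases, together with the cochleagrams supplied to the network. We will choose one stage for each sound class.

We will measure every stage against a default-initialized ResNet50 that contains no trained weights, biases or normalization statistics. Shuffling the trained weights is unsuitable because, in this architecture and preparation, it yields poorer predictions than re-initialization, markedly so for vocalizations. The deficit would be counted as learning, and any variation in it across stages could send us to the wrong one. Saturated units and mismatched normalization are possible causes, neither confirmed. The penalty is established only for this kind of network and recording.

The analysis will proceed as follows.

1. We will generate five control networks from different seeds as a precaution, retaining the trained model's fixed preprocessing.
2. We will bin spikes at 50 ms and bring each candidate stage's activations to the same rate.
3. Every stage of every network will receive a time-lagged ridge readout with identical lags and cross-validation folds. Regularization will be tuned within the training folds, and the score will be held-out correlation.
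4. The same regression will be fitted to the network's input and to a reference cochleagram with 211 filters between 50 and 8000 Hz, 87.5% overlap and downsampling to 20 Hz. The reference score will accompany all network results, showing what a linear model of the sound already achieves.
5. If early control stages score far below the input regression, we will examine preprocessing, activations and regularization before continuing. A modest shortfall alone will not disqualify the control.
6. For each stage and sound class, we will calculate benefit = trained score − mean control score, and report its spread over seeds and sites.

Within each sound class, we will select the stage with the largest positive benefit. Where the leading stages differ by less than seed variation, we will take the one with the higher trained score.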